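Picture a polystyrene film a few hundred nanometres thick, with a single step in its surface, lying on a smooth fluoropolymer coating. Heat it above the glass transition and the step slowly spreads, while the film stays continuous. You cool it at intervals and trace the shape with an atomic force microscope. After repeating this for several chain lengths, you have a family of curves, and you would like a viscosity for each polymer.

The usual approach sets the slip length to zero, or perhaps a few tens of nanometres, because gentle flow is known to suppress slip. The flaw is that suppressed slip can still be large. Thirty nanometres is about right at 10 kg/mol. Above roughly 100 kg/mol, on amorphous fluoropolymer, the slip length b settles near 300–350 nm, a scale set by the monomer size times the number of monomers between entanglements.

Compare that with h₀, the base thickness plus half the step. Levelling runs faster by about 1 + 3b/h₀, and your fitted viscosity falls by the same factor. For long chains, that is sixfold at 200 nm and still twofold at a micrometre. The quality of the fit will not warn you.

So put a twin film on bare silicon in the same oven. Fit it without slip to find v, surface tension over viscosity. Keep that v and the measured thicknesses, and adjust only b for the coated sample in ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. Finally, check that a second thickness returns the same b.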